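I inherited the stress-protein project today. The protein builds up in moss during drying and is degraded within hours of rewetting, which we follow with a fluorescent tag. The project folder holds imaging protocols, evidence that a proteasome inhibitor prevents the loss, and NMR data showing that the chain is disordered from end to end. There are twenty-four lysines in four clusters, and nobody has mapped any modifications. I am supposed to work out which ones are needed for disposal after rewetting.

Most people would change each cluster to arginines and subdivide whichever mutant lingers. Is there any reason for me to do otherwise? I would worry if I were packing substitutions into a folded domain. There, the combined changes can hide a stabilizing one, perhaps by weakening the structure, and I would want single sites first. But the NMR says this protein has no fold to weaken, so I will use the clusters.

That means four constructs, each in several independent lines, with wild type alongside. I will note brightness before rewetting, then count the proportion of cells still fluorescent once the wild-type signal has gone. A cluster that consistently persists gets split until I can compare one suspected residue with the remainder. If none persists, I will combine clusters, since a flexible chain may offer several interchangeable lysines.

The greater safety of blocks in disordered sequence is likely rather than proven, so I would revisit any construct that started out oddly faint. Nothing here justifies twenty-four separate mutants. I will design the four tomorrow.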